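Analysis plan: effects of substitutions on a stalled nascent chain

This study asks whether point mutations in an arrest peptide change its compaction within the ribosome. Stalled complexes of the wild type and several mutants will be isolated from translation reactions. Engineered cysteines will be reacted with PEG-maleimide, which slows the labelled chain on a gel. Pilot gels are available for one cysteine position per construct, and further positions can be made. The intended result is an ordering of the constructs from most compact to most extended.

The primary outcome will be the distance at which labelling falls relative to each construct's own plateau. Raw labelling will not determine the order. Cysteines outside the tunnel label incompletely, and an extended chain may level off near a quarter while a compact one approaches half. Equating weak labelling with burial could therefore invert the ranking. Weak labelling does not establish extension either, so the pilot gels will be reported as accessibility only.

1. Each construct will receive single cysteines at 20, 25, 30, 35, 40 and 45 residues from the P-site residue. We will widen any series that lacks a protected floor or an exposed plateau.

2. All complexes will be treated with 1 mM of 5 kDa PEG-maleimide for two hours on ice. After quenching, peptidyl-tRNA will be precipitated and resolved on gels.

3. Background-corrected intensities will give f = shifted/(shifted + unshifted). We will divide f by the mean of that construct's plateau positions and record the interval where the ratio crosses one half.

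4. Constructs with more protected residues will be ranked as more compact. Those sharing an interval will be reported as unresolved.

5. Compact and extended references will set the scale. The extended reference will end just before the arrest motif is complete and be held on mRNA lacking a stop codon. We will check that the complete motif keeps its boundary when held that way. Protection of roughly 21–25 residues suggests extension and 31–35 suggests compaction, but these guides rest on one peptide, so our references take precedence.

6. Protected cysteines must gain label after RNase release, although labelling may still reach only about half.

We will not interpret a boundary as evidence of a local helix, because diffuse compaction gives the same signal. Arrest will be measured independently, since an extended mutant may still stall.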